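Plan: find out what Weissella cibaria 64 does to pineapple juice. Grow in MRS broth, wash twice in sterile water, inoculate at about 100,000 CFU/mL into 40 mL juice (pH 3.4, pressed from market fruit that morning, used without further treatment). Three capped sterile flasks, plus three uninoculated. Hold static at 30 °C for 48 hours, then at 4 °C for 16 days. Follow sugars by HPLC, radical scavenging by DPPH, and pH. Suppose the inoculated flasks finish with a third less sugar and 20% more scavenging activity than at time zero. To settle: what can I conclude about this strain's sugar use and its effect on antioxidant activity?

The obvious reading is that strain 64 consumed a third of the sugar and raised antioxidant activity. However, untreated juice brings its own yeasts and acid-tolerant bacteria. Even 1,000 yeasts per mL, doubling roughly every two to three hours, could reach tens of millions within 48 hours. Weissella generally grows poorly at pH 3.4, so the inoculum is unlikely to hold them back. Native organisms could account for the entire sugar loss, and they or fruit enzymes could shift DPPH scavenging too.

The uninoculated flasks will probably ferment as well, so watch for pressure under the caps. They are the proper comparison, but any difference would show only the effect of adding the strain to a mixed community, without identifying which organism used the sugar.

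Repeat with pasteurized or filter-sterilized juice, plating to confirm that controls stay clear and the strain survives, and compare flasks at matching times. As it stands, neither change from time zero can be credited to strain 64.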